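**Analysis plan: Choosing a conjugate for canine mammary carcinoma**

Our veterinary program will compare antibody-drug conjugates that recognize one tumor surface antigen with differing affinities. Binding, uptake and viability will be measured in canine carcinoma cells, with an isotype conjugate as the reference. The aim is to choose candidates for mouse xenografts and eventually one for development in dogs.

Poor killing alone will not disqualify a candidate. Against GPC3 in liver cancer models, a moderate-affinity pyrrolobenzodiazepine conjugate matches isotype in culture yet gives the best low-dose tumor control. Our ranking could reverse too.

We will first compare an internalizing, specific binder that fails on viability with the leading killer and isotype in xenografts, matching loading and molar dose. Dosing will step down from fully active to one third, or lower, until the leader gives only partial control. If, over seven weeks, the failed candidate beats isotype and keeps pace with the leader there, we will stop filtering on viability.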